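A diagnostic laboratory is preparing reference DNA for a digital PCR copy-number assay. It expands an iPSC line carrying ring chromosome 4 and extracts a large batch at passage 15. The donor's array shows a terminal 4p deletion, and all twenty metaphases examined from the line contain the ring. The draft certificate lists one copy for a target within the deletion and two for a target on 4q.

**Do these records establish the certified values?**

They do not. Rings can lose or duplicate segments during iPSC culture and still appear as rings in every metaphase.

**What should the laboratory measure?**

It should run a SNP array on the passage 15 batch itself and convert each target segment's calibrated log2 ratio L using C = 2 × 2^L. An integer value is justified only if C matches it within noise.

**Does that result cover the next batch?**

No, the ring may change with further growth, so each harvest needs its own measurement.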